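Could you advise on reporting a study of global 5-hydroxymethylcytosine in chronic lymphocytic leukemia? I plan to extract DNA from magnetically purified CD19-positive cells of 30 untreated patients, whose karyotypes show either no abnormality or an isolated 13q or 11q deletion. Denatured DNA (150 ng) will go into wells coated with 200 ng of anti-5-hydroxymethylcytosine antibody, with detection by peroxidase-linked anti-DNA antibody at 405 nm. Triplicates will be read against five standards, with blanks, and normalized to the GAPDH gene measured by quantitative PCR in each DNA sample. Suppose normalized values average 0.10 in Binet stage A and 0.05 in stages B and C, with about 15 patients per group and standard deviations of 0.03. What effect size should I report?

Normalizing to GAPDH assumes that its copy number per genome is the same in both groups. This deserves thought in chronic lymphocytic leukemia because GAPDH lies on chromosome 12, and trisomy 12 is common. An extra copy would lower the normalized value by about a third in a fully trisomic sample. These patients, however, have normal karyotypes or isolated 13q or 11q deletions, which leave GAPDH dosage unchanged. Even trisomy in every advanced case could not produce a twofold difference, and an occasional undetected subclone would have little effect.

DNA quality could also matter, because fragment length affects both amplification and the amount of DNA available to the detection antibody per captured fragment. To explain the result, it would have to introduce a roughly twofold bias that tracked stage. That is unlikely with purified cells extracted and denatured in the same way. CD19 selection also largely removes the varying admixture of other leukocytes that could otherwise mimic a stage difference.

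The effect can therefore be calculated directly. The difference is 0.05, and its standard error is 0.03 multiplied by the square root of 2/15, or about 0.011. Dividing the difference by the pooled standard deviation gives a Cohen's d of 1.67.

Report that normalized 5-hydroxymethylcytosine was about 50% lower in Binet stages B and C than in stage A, with a mean difference of 0.05 units (95% confidence interval about 0.028 to 0.072). The standardized effect, corrected for sample size, is a Hedges' g of about 1.6 (95% confidence interval roughly 0.8 to 2.4). Describe this as a large association with clinical stage in untreated patients with these karyotypes, measured in relative assay units.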